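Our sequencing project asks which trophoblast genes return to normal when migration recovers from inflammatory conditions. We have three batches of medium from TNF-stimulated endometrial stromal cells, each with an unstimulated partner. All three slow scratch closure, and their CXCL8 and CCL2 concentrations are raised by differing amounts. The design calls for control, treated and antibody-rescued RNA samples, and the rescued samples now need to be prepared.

Establish the rescuing dose before collecting RNA. Trophoblasts appear to need some CXCL8 and CCL2 but to be slowed by an excess. With saturating antibody, your "rescued" libraries could therefore describe cells that are deprived of signal and still slow.

1. Calculate 1 − control/treated for each chemokine in each batch, because only the excess should go. A fourfold rise suggests blocking three quarters. This untested guide ranks batches but does not give an antibody dose.
2. Run scratches with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL antibody, shifting the range for potency and chemokine load. Wider steps could miss the window, and datasheets describe only blockade.
3. Test the antibodies separately and together, since the pair may need less of each.
4. Put every dose into both media to expose any loss of baseline migration. Include isotype matched for total IgG in both, plus a serum positive control.
5. From percentage closure, calculate rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Matching a control that antibody has slowed is not recovery.
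6. Select the lowest dose that brings rescue near one without slowing the control. If controls slow and nothing rescues, try lower and intermediate doses.
7. Confirm that dose and its neighbors across batches, retitrating where chemokine levels differ. The richest batch's dose may overshoot the rest.
8. Collect RNA at the confirmed doses, with matched isotype in the comparison groups and parallel scratches to verify recovery.

The evidence for this bell-shaped response is thin, and nonspecific antibody effects remain possible. Before paying for sequencing, check that isotype is inert and that graded recombinant chemokines slow cells in control medium as they reach treated levels. Titrate afresh for any invasion follow-up, because that readout can respond differently.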